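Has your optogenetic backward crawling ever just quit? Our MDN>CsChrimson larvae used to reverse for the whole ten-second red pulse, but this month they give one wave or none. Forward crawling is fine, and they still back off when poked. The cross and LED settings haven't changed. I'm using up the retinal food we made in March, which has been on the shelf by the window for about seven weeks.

The retinal food has most likely gone off. All-trans-retinal degrades with light, warmth and air, and seven weeks by a window is ample. Normal reversals to a poke show that the motor circuit works, which fits CsChrimson simply lacking its chromophore.

1. Make fresh food with 0.5 mM retinal, using 50 µl of a 100 mM ethanol stock per 10 ml. Stir it in under dim light once the food has cooled to just pourable. Use new stock if yours has also sat warm or lit.
2. Rear the larvae on it in foil-wrapped vials. For a quicker answer, move some current larvae onto yeast paste with 1 mM retinal for 24 hours.
3. Test those alongside siblings left on the March food, handling both in dim light. If sustained reversal returns only with fresh retinal, you have your answer.
4. If both stay weak, measure the light at the plate, because LED output can fall with unchanged settings. Another reliable CsChrimson line on fresh food also makes a good check.
5. If the light is fine, look for the fluorescent tag in the MDNs. Missing expression suggests non-virgin mothers or a contaminated parent stock, so reset the cross from verified flies.

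From now on, keep retinal food dark at 4°C and use it within a week or two, with stock aliquots in foil at −20°C.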